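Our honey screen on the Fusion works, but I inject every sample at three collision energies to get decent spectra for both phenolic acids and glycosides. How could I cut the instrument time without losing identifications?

Use stepped HCD and inject each sample once. The Fusion fragments portions of the precursor at three energies and reads them out in one spectrum, so you should keep both the gentle and the hard fragments in about a third of the instrument time.

1. In the MS2 scan, select stepped collision energy and enter your current three values, since you know they work. Some software versions ask for a centre and a spread instead. If you need a fresh starting point, try NCE 20, 40 and 60 in negative mode.

2. Start with Orbitrap MS2 at 15,000, an AGC target of 5e4 and a maximum injection time of about 50 ms. Stepping adds a little time per scan, so cap the cycle at 0.6 to 1 s, aiming for ten MS1 points across a peak.

3. Add your known compounds as a priority inclusion list, and set dynamic exclusion to about half a peak width. Three injections gave weak precursors three chances of being picked, and this helps make up for that.

4. Run three contrasting honeys and your standards both ways. Compare identifications and diagnostic ions, particularly CO2 loss from the acids and the aglycone ions from glycosides. Scores against single energy libraries may shift, so save stepped spectra of your standards as references.

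If something drops out, check whether it was selected at all. If it wasn't, adjust the list or intensity threshold. If its spectrum is weak, allow more injection time or move one step towards its best energy.

Where you distinguish isomers by fragment ratios at a particular energy, keep separate targeted scans for those, scheduled around their retention times in the same injection. And if you mostly see the same compounds in every honey, you could run your three energies on just a pool from each batch, keeping those reference spectra for three extra injections.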